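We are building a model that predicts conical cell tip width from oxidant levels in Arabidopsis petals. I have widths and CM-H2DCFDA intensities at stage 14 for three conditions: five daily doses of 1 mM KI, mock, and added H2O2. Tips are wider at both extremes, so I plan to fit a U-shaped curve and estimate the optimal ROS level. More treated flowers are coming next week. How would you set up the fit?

A quick fit would treat KI as the low-ROS end of one axis, although those petals probably have elevated superoxide. Sustained H2O2 scavenging with KI shifts the balance between the two, so the left arm of your U might reflect superoxide excess.

Use next week's flowers to add that missing variable. In every condition, stain sibling petals for 30 minutes with either 40 µM dihydroethidium (DHE) or your usual CM-H2DCFDA. Choose the DHE gain on KI samples, confirm that no group saturates, and keep it fixed. Express background-subtracted intensities from the adaxial mid-blade relative to mock. KI should land above one for DHE and below one for CM-H2DCFDA. Do confirm this, as the support is purely visual and other labs' outcomes are inconsistent.

Then plot width against both signals as relative indices. If they diverge under KI, withhold the optimum, because three conditions cannot separate their effects. Add a 5 mM n-propyl gallate group, which should dim DHE. You could also titrate gallate into KI until DHE returns to mock, although this is untested and overshooting itself widens tips.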